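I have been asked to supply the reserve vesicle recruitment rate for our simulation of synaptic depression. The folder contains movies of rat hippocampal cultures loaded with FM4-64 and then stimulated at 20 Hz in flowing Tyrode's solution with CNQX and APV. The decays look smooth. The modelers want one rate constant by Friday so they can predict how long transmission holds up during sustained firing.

These decays report recruitment only if dye escapes before membrane retrieval. FM4-64 leaves membranes slowly, and flow removes only dissolved dye. Losing half per fusion would roughly halve my rate, making the simulated synapses tire too soon.

I need new recordings with about 1 mM Advasep-7, a β-cyclodextrin scavenger, flowing through the wash, the baseline and, crucially, the train. Labs report mixed results, so I will compare FM4-64 with and without it, then try faster-dissociating FM2-10 with it. The modelers get their number once FM2-10 gives no further acceleration.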